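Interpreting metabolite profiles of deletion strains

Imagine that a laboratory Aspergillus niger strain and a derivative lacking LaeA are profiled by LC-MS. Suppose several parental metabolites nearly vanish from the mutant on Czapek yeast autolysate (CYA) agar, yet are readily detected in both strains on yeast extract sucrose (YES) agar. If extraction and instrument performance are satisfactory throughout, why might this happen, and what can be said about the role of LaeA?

The telling detail is that the parent makes these compounds on both agars, so their disappearance cannot be blamed on CYA simply failing to support production. YES can mask losses in laeA mutants, as it does for asperrubrol, atromentin and JBIR86 in the N402 lineage.

The reason is unknown. YES may switch the pathways on without LaeA. Alternatively, production may decline on both agars while staying detectable on YES. Because the mutants fail to acidify some media, the CYA losses could also be an indirect consequence of pH.

The investigator should grow both strains in triplicate on each agar, determine mutant-to-parent peak ratios, and measure agar pH at harvest. Ratios matter because a detectable peak may still be a reduced one. Any pH difference between strains requires a repeat on buffered medium before direct regulation is claimed.

Persistence on YES does not cancel a loss elsewhere. If the CYA loss replicates and restoring laeA reverses it, conclude that the compounds depend on LaeA on CYA, and report the YES result separately.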